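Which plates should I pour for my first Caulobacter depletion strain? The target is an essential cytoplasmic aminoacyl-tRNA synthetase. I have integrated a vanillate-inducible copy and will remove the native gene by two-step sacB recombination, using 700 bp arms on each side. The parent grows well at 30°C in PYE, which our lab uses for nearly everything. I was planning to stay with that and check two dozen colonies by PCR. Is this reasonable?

Go ahead with PYE, and include vanillate throughout so that the second copy is already expressed when the native one is lost.

The choice of plates needs more thought when the target maintains the envelope or osmotic balance. Depletion strains for the periplasmic glucan synthase OpgH can be unobtainable on PYE, probably because of its low osmolarity, and should be built on M2G with inducer. Your enzyme charges tRNA in the cytoplasm, so that concern does not apply, and minimal medium would mostly add waiting time.

Select integrants on kanamycin, grow a few overnight without it, and plate on sucrose. Patch the survivors to find those that have become kanamycin sensitive, then test your two dozen with primers lying outside the arms. With equal arms and good complementation, roughly half should carry the deletion, while the others will have returned to the native allele.

Finally, streak a positive clone to purity and spot washed cells on PYE with and without vanillate to check that growth depends on the inducer.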